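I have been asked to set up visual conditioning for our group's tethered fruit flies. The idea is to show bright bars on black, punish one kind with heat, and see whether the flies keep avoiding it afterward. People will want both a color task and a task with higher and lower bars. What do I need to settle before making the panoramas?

Height comes first. My instinct is to center everything at eye level, but color memory there is close to nothing. I cannot count on routine checks to alert me, since spontaneous discrimination looks much the same across heights and flies escape the heat even with low color bars. Some regions of the eye may attract more attention during training, or height may influence how well a memory is expressed.

I will center the color bars, 40° wide by 20° high, near +20°, and give the higher and lower bars an average near +10°. Placement on the eye matters, so I will set heads to 0° under a graduated eyepiece, with the clamp angled as in the rig.

Our stock and display might want different angles. For each task, I will interleave raised and eye-level groups and compare heat-off preferences. If neither remembers, I will cover −20° to +30° in 10° increments with separate flies. I will make both versions of each panorama now, and adopt the height that holds up in a fresh batch.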